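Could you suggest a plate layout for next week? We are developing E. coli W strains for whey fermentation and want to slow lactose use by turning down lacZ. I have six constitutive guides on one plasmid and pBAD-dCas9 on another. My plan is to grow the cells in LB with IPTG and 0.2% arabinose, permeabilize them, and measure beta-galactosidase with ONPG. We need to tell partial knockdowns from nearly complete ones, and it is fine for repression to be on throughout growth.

Most people would begin as you propose, with full induction and a matched control. However, lacZ is sensitive to catabolite repression. If arabinose lowers its expression, partial and complete knockdowns get squeezed toward background, and no control gives that resolution back. You may not need the sugar at all, since pBAD leak can be enough for repression on the order of a hundredfold.

1. Make the first plate arabinose-free. Include no-guide cells with and without IPTG, three promising guides with IPTG, and a lacZ deletion if you have one.
2. Take linear ONPG rates from permeabilized cells and correct for cell volume and OD600. Divide the IPTG-treated control value by each guide's value.
3. If IPTG gives a large rise and your best guide removes most of it, test all six under those conditions.
4. If none represses well, step arabinose up from trace amounts, rejecting any dose that lowers the control.

This advice comes from gusA with a single plasmid, so I cannot promise it transfers. Leak depends on strain, copy number and medium. Your first plate is the check, and you should repeat it in whey.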